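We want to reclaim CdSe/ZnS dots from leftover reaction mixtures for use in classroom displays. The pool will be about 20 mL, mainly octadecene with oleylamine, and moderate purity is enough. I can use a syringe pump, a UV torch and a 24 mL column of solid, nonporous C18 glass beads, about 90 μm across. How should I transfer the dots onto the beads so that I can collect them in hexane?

Best answer: What you're salvaging is dispersed in a liquid with an affinity for your packing. That gives you a way to catch it, because a liquid that spreads on a solid brings its cargo along. It works only while the surrounding solvent leaves that liquid intact. Merely forcing the cargo out of dispersion gives it no reason to attach.

Your leftover oil is therefore useful. If you crash the dots out with ethanol, the beads will carry less oil, the agglomerates won't cling without it, and some of what you hoped to reclaim will end up back in the cadmium waste.

Feed the crude in with methanol, deliberately making two phases, so that the oil and its dots form a coating on the beads. Because pooled leftovers vary, shake a sample with beads and methanol under your torch first. The glow should sit on the glass, with no drifting flakes or droplets.

Flush the column with methanol and work in portions of about 2 mL, at 10 mL/min or less. Stop loading before the bright zone passes three quarters of the bed. If dots leak at this stage, recheck wetting and load less. To size the washes, measure how much solvent carries 99.5% of a dye pulse through. Use twice that amount of methanol first, then about half that amount of ethanol, which extracts more aggressively. Switch to hexane at the end of this brief wash, or as soon as the outflow starts glowing.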